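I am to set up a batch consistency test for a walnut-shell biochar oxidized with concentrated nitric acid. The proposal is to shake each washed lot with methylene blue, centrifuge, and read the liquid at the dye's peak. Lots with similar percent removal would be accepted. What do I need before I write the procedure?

I need to know that absorbance still tracks concentration. Nitric-treated biochar can brown solutions, hiding uptake, and red-shift some dyes, exaggerating it. I should anticipate both with this pairing and check. A blank fixes only the browning.

I'll shake each lot in dye-free assay buffer, spin out the solids, confirm the pH, and spike half with known dye, keeping half as the blank. After subtraction, spike and test supernatant must match buffered dye in band position and shape, and the spike must read true. Any lot that fails gets no removal figure from me.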